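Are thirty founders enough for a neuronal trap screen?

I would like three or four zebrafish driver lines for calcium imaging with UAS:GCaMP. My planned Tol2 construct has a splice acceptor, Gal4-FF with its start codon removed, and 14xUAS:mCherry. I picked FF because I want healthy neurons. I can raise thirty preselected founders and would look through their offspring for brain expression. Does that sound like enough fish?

Best answer: Change the activator first. With Gal4-VP16, expect about one line per seven preselected founders, or roughly four from your thirty. Gal4-FF gives a third of that at best, so you could easily get none. Only some lines will label neurons, so ask for more space too.

Why would an activator that works in other zebrafish constructs do so badly here? My best guess is that it drives the reporter too weakly for trap events to show, perhaps because it has little potency as a fusion made at endogenous levels.

Overexpressed Gal4-VP16 is toxic, but even very bright trap lines can develop into larvae with no obvious defects. Subtle effects remain possible, so compare carriers with noncarrier siblings on behavior relevant to your recordings.

One workable routine is to inject 25 pg each of plasmid and Tol2 mRNA at the one-cell stage and raise the brightest 20–30% of survivors on day three. Cross them to UAS:GFP and keep patterns showing both colors, since enhancer traps acting directly on your reporter show only red. Build it with Gal4-VP16.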